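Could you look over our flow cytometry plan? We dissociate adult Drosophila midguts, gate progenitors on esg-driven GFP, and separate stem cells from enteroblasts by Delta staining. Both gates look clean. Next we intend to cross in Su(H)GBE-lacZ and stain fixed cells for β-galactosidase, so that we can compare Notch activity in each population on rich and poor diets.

Cross in E(spl)mβ-lacZ instead. Stem cells have low Notch activity that Su(H)GBE-lacZ misses, and changing instruments is unlikely to recover it. The mβ reporter generally shows them weakly, with enteroblasts much brighter.

Keep your gates. From each cell's fluorescence, subtract the median of reporter-free cells in that gate, then compare whole distributions. Confirm that adult-restricted Notch RNAi brings the stem cell signal down to about background, matching temperature and reporter dosage. The reporter evidence is qualitative, so pilot these controls on your cytometer before comparing diets.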